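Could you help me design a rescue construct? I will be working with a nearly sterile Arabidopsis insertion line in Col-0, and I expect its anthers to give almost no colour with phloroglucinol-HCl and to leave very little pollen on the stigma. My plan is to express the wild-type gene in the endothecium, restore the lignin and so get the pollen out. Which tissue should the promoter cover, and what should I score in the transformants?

Choose the tissue only after finding out whether these anthers open and what is inside them. Your design assumes that good pollen is trapped. However, the cand1-3 null mutant loses nearly all its phloroglucinol staining while keeping roughly normal lignin autofluorescence and opening normally. It sheds little because most grains abort. Your line may differ, so check it as follows.

1. Grow it beside Col-0, with at least three biological replicates of each.
2. Section anthers at stages 11, 12 and 13 and stain with toluidine blue. The septum should be open at 12 and the stomium at 13. Judge opening at 13, remembering that a freshly opened flower can hold either stage. Compare contents throughout, since pollen numbers can fall after stage 11.
3. Apply Alexander stain to intact anthers. Green, collapsed grains in anthers that open indicate abortion. Purple grains in anthers that stay closed indicate failed dehiscence, and collapsed grains in closed anthers indicate both. This step and the sections matter most for your design.
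4. Check surviving grains for three nuclei with DAPI, and test germination in vitro.
5. Image cleared anthers by confocal microscopy, exciting at 405 nm and collecting at 420–530 nm with identical settings. This gives a second view of lignin, although amount and composition require chemical analysis.
6. Put wild-type pollen on mutant and wild-type pistils. Failure only on the mutant reveals a female defect that an anther construct would leave untouched. Also cross heterozygotes reciprocally with wild type, where significantly fewer than half heterozygous progeny reveals a gametophytic defect.

In the transformants, score staining, opening and pollen viability separately. Even recovery of both colour and fertility would not show that one caused the other, because a gene can affect them independently. Begin with a native-promoter construct, and hold the endothecium version until you see healthy pollen in closed anthers.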